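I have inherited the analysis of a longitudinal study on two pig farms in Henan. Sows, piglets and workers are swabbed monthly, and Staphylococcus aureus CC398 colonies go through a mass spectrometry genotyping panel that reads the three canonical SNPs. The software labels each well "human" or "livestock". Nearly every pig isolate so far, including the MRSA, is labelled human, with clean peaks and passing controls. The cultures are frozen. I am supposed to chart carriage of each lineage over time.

I believe the peaks, but what do the labels mean? This instrument reads the same three positions as the PCR assay, so it inherits the same blind spot. "Human" means only that an isolate is outside the classic livestock lineage. China's regional animal clade also reads that way, and it has been around for decades. If I chart the export directly, I could portray resident pig strains as recent arrivals from workers. Rerunning plates would change nothing.

First, I will have the frozen isolates sequenced, covering both farms, every host group and all sampling months. I must include susceptible isolates, since most of the regional clade is methicillin-susceptible.

Second, I need a recombination-masked core-genome tree. Chinese animal genomes are the essential addition, together with local worker and patient genomes and international references. The panel calls will serve just to mark the classic livestock clade, where tet(M) is usual.

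Third, I will lay host, SCCmec, resistance genes and scn, chp and sak over the whole tree.

Fourth comes assignment. Human alleles, supported clustering with animal isolates and an incomplete or absent immune evasion cluster mean regional livestock. Finding tet(L), erm(B) and aac(6')-aph(2'') would strengthen that call, while missing fexA would not undo it. Clustering with human isolates, generally with immune evasion genes retained, means human-associated. Anything else stays unresolved. I will check that hosts and genes agree throughout each clade.

Fifth, to extend the panel, I will compare farm and hospital collections from matching dates. A marker must reach at least 70% of isolates and of sequence types on one side, and stay below 30% of both on the other. CC9 will probably dominate the farm MRSA, so I will test candidates against my CC398 tree.

My chart needs three lineages plus an unresolved category. I expect mostly regional livestock, but few farm CC398 MRSA have been characterised, so the tree must decide.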